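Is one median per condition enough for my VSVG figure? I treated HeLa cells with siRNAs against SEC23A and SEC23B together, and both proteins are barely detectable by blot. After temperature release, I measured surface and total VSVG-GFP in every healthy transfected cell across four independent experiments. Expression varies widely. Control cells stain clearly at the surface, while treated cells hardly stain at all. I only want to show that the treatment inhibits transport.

Yes, that is enough. Pooling misleads when export capacity is only partly reduced, as with SEC23A knockdown alone, where SEC23B probably carries modest loads and the defect appears mainly in bright cells. You depleted both paralogs and have a strong block that reaches ordinary expressers too, so your claim needs no expression classes.

Calculate each cell's background-corrected surface/total ratio, keeping cells without surface signal. For each experiment, take R = treated median / control median. Report 100 × (1 − R) as percentage inhibition, and test log R against zero across your four experiments.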